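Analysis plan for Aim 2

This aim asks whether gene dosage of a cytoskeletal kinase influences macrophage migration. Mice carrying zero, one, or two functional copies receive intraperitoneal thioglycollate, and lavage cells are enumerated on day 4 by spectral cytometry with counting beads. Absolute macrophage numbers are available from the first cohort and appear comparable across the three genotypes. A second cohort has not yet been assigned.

We will randomize every genotype to four hours of intraperitoneal LPS, piloted to lower wild-type counts, or PBS on day 4. Accumulation alone is insufficient because slower entry and slower exit may cancel. Log counts will be modeled on genotype, treatment, and their interaction, with each exponentiated interaction estimating retention relative to wild type. Transwell assays of LPS-unexposed macrophages, with and without MCP-1, will proceed unconditionally. Migration will be classified as altered if the retention ratio's interval excludes 1 and transwells concur, and as normal only if both assays meet prespecified equivalence margins.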